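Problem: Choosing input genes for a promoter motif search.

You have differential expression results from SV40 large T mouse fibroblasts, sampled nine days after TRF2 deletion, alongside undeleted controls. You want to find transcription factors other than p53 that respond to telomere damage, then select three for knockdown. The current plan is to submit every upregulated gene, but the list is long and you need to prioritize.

Remedy: First find out how much of the list could be p53 driven. These cells retain p53, and sustained uncapping can induce its targets despite large T. Calling every hit p53-independent could therefore waste your knockdowns.

Test the ranked results against the Hallmark p53 set, expecting enrichment, and inspect Cdkn1a, Mdm2 and Gdf15 together. If they rise, flag known p53 targets and search with and without them. Expression alone cannot establish dependence, so confirm that your chosen genes still respond after Trp53 knockout before describing them as independent.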